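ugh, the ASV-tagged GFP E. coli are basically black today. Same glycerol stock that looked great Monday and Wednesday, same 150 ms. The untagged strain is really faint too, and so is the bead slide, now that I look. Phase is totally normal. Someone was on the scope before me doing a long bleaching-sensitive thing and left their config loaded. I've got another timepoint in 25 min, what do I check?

Their config has almost certainly turned down your excitation light. Beads don't depend on your cells, and normal phase points to the fluorescence path. The ASV strain just disappears first because it's the dimmest.

Save their settings, reload yours and put the bead slide on. Check LED or laser power first, then ND filters and any attenuator or aperture stop in the epi path, since manual sliders won't reset with the software. If it's still dim, confirm the GFP cube and emission filter, that 100% of the light goes to the camera, and that gain, binning and bit depth match Wednesday's. Open one of Wednesday's files and copy the settings from its metadata.

Compare raw bead counts with an earlier bead image if you have one, or use the untagged strain, because a fixed display range can also make everything look black. Visibly weak blue light at the sample means excitation, whereas bright beads in the eyepieces mean the port or camera.

If it isn't fixed with five minutes to go, take the timepoint on schedule with a longer exposure, and image the beads and a blank area at identical settings so you can rescale approximately later. Test on a spare field to spare your cells, and flag any timepoints already taken today, as they'll have the same problem.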